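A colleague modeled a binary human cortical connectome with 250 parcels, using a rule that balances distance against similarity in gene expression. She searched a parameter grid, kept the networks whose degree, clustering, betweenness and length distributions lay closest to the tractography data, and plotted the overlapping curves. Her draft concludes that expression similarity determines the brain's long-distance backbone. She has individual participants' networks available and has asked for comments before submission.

The backbone claim has not yet been tested. Selection by the largest of those four cumulative-distribution gaps, max(KS), mainly favors realistic short-range structure. When edges are relocated without much change in length, short ones raise the score more because clustering suffers. Long ones raise it less while doing more damage to hub identity. These curves could look equally good with almost the entire backbone misplaced.

The essential revision is a direct comparison of edges. Sort them into bands with boundaries near 30 and 90 mm. In each, report shared edges as a fraction of empirical edges, and incorrect edges as a fraction of generated edges. Include the rank correlation of degree across parcels. She should be prepared to recover half or more of the short connections and hardly any long ones.

Four supporting analyses are also needed.

To make the score interpretable, rewire the empirical network in increments, substituting absent edges of comparable length and never moving an edge twice. Start from the shortest, from the longest and at random, averaging roughly 30 runs of each. Show every KS component and degree correlation. The size of the imbalance is not well established across networks, so her own curves matter.

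To assess the role of expression, refit with distance only, and with similarity from spatially smoothed random maps. Meaningless maps can score as well as biological ones.

To define success, calculate max(KS) and degree correlation between participants, using the same 250 parcels and density. Her model should reach both ranges. Values borrowed from a coarser atlas would run higher.

To test the rule itself, take its top quarter of edges by probability in each 10 mm window and compare the fraction present with that window's density. Without an advantage at long distances, she should change the rule, since selecting different saved networks is unlikely to help.

For now, the draft supports only similar distributions.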